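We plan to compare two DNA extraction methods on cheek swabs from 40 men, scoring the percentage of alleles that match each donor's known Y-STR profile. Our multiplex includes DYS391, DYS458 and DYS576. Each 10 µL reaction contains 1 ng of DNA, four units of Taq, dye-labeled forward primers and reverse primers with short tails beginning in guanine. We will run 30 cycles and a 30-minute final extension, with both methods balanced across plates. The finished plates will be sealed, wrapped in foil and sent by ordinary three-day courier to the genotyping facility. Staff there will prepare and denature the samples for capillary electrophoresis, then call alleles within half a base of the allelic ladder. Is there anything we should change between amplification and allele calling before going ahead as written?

What could move a correct allele outside a half-base window? My first thought is incomplete addition of Taq's extra adenine, but the guanine-led tails and 30-minute extension should drive that nearly to completion. Foil deals with bleaching, seals with evaporation, and denaturation with reannealed strands. Stutter arises during cycling and lies a whole repeat away.

Is the finished reaction inert, then? I don't think so. DNA alone would tolerate three warm days, but this DNA travels with magnesium, leftover nucleotides and Taq that largely survives 30 cycles. Four units in 10 µL is 0.4 units per µL, against a typical 0.025, so the excess is 0.4/0.025 = 16-fold.

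What could that much enzyme do in transit? Taq is slow at room temperature, but it has days. It might add a further untemplated base to some products, or its 5′ nuclease might trim labeled ends. Either could produce shoulders, displaced peaks or weaker signal, and a one-base shift falls outside the calling window. This is a risk I am inferring, and I can't say which of the three loci would suffer.

Wouldn't the ladder or the balanced plates protect the comparison? The ladder won't have undergone the same incubation, so it cannot correct altered products. Balancing spreads the damage fairly, but both match percentages could still fall and obscure a real difference. Denaturing on arrival comes too late.

Could I stop the enzyme with EDTA? Yes, but that means opening amplified plates and adding salt that competes with DNA during injection. Freezing avoids both.

So what would I change? I would freeze the sealed, wrapped plates straight after cycling and ship them on enough dry ice to stay frozen until preparation. I am unsure that ambient shipping would actually spoil calls, but confident that frozen plates will preserve the peaks the PCR produced.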